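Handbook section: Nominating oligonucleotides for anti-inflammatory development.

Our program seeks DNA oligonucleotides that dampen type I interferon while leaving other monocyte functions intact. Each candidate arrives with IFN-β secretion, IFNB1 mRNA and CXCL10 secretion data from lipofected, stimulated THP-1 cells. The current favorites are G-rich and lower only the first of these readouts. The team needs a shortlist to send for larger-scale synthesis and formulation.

A candidate that halts most protein synthesis can look ideally selective here, because CXCL10 can escape the shutdown. Require direct translation measurements before nomination.

1. Pair each candidate with an equal mass of its terminal guanine-to-thymine control, both with stimulus. Include untreated cells and assess viability, because dying cultures may still release ample CXCL10.
2. Screen for broad inhibition at six hours with a ten-minute pulse of 1 µg/ml puromycin. Reject candidates that markedly reduce the puromycin immunoblot signal relative to total protein.
3. Profile the remainder, since puromycin cannot distinguish transcripts. At eight hours, add 100 µg/ml cycloheximide, sediment cytosolic lysate through 10–50% sucrose, and inspect polysomes at 254 nm.
4. Put equal foreign RNA into four fractions before extraction to control recovery. From RT-qPCR, obtain each transcript's distribution as 2^(Ct_spike − Ct_target) divided by its summed values. Polysome loss with lighter IFNB1 and heavier CXCL10 disqualifies the candidate.
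5. Advance only those preserving viability and global translation. Confirm them across batches and in primary monocytes, because the direct evidence for escape is limited to THP-1 cells.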